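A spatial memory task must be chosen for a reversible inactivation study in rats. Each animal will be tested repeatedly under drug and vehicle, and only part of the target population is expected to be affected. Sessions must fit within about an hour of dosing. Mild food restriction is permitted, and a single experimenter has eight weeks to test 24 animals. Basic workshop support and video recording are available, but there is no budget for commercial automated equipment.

Use discrete-trial T-maze alternation, both standard and rotated. Partial inactivation will probably give a small effect, which rats can mask using cues within the maze. Rotation makes those unreliable.

1. Spend week one building a rotatable cross maze with pulley doors, handling the rats and restricting them to about 90% of free-feeding weight.
2. Train for four weeks to about 80% correct with a 10 to 20 second delay, including at least four rotation sessions. Rotate 90° or 180° unpredictably between sample and choice, defining the start, blocked arm and correct goal by room position.
3. Use the last three weeks for two drug and two vehicle sessions per version, blind and counterbalanced. Two squads of twelve on alternate days keep this manageable.

Delayed figure-eight alternation yields more trials, about 30 in 30 minutes, but is learned more slowly and leaves maze cues usable. Water maze matching-to-place is better only if food motivation fails and a pool is available.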